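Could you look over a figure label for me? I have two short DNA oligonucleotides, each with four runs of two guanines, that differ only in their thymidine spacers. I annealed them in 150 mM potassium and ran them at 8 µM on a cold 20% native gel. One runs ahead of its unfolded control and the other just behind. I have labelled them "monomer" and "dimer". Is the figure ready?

That label could double the true strand count. Loop topology alone can put a one-stranded, two-tetrad quadruplex behind unfolded DNA, among the multimers. Leave the band unassigned and test the sample. A monomer shows several imino NMR peaks above 12.0 ppm and loses all imino signals immediately in D2O. Multimers resonate mostly below 11.7 ppm and retain some overnight. Dilute DNA and potassium tenfold, separately, and watch for monomer peaks gaining share. Because concentrated NMR samples favour multimers, also melt and cool slowly near 8 µM, where hysteresis would point to multiple strands.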